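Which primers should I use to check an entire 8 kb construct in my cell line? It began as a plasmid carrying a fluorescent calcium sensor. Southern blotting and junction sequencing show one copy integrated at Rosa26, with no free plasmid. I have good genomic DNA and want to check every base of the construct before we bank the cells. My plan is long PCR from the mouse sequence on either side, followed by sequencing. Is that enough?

Yes, flanking primers are the right choice.

Primer placement gets awkward when you need every base of a free circle. There is nowhere outside the target to prime, and back-to-back oligos overwrite about 50 bases of it. In that setting, PrimeSTAR GXL with inward-facing primers spanning about 130 bp gives a useful full-circle product alongside the short one, with both binding sites repeated internally.

Your construct is a single integrated copy. A closely spaced inward pair would give only its short amplicon, since there is no circle or tandem repeat to lead the polymerase to those sites again. You also have flanking DNA, so your oligos need not cover any base of the construct.

Choose unique sites a few hundred bases outside each junction and amplify with a high-fidelity, long-range enzyme. Run parental DNA alongside. An unmodified allele will give a much smaller band, so gel-purify the product that matches the construct plus its flanks. Sequence it, trim the primers and align it to the expected locus, checking coverage from one junction to the other.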